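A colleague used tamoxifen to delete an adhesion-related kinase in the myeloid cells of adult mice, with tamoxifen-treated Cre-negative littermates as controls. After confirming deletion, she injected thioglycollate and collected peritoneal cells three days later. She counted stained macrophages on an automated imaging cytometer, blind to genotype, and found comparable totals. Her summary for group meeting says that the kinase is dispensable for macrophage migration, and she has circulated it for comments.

Hold that conclusion until you have measured stimulated exit from the cavity and movement across a membrane. However carefully it is imaged, a late total reflects both gain and loss, and deletion could slow the two together. Such offsetting remains a hypothesis, but normal totals can coexist with defective migration.

1. Pilot your LPS, and proceed only if control counts drop clearly. Write down equivalence margins for both assays.
2. Allow roughly 32s²/(ln Q)² animals per arm for 80% power. Here s is the pilot's standard deviation of natural-log counts, and Q is the retention ratio worth detecting.
3. Elicit with 1 mL of intraperitoneal 4% thioglycollate. On day 4, assign deleted and control mice at random to intraperitoneal PBS or LPS (1.25 µg in 250 µL).
4. Wash out the cavity after four hours and determine absolute numbers of viable F4/80-positive macrophages, leaving out eosinophils. The PBS animals also provide your accumulation comparison.
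5. Within each genotype, compute retention as R = LPS/PBS from geometric means. Model log counts with genotype, treatment and their interaction. The exponentiated interaction is Q = deleted R/control R, and a value above 1 suggests that deleted cells leave poorly.
6. Run transwells even if Q looks normal, with LPS-naive macrophages from around six animals per genotype. Load 100,000 cells per 5 µm insert in serum-free medium containing 0.5% BSA, above either plain medium or 10 ng/mL MCP-1. Score the lower face after 18 hours. Compare genotypes within each condition, as fold-over-baseline values can conceal a general motility defect.

"Dispensable under these conditions" requires both assays' intervals to fall inside your margins. An interval for Q excluding 1, with matching transwells, supports altered migration. Report anything else as unresolved or specific to one assay. If the assays conflict, examine viability and cytokine responses to LPS, or trace labeled cells to draining nodes, because cells missing from lavage have not necessarily emigrated.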